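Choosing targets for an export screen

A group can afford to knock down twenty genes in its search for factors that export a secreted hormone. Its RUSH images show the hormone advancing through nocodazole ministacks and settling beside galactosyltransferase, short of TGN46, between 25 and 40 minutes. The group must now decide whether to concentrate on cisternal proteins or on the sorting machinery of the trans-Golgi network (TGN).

Keep the TGN candidates until the route is tested. Hormone entering the cis face and hormone accumulating in the TGN average to a trans position, so these images could misdirect the whole screen. First chase for at least 60 minutes to drain the ER, and look for TGN46 overlap. Use immunogold electron microscopy at the plateau to seek two pools, and test whether a version carrying a furin site is secreted cleaved. If all three support passage, include TGN machinery. Reports from different laboratories conflict, so verify this in the screening cell line.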